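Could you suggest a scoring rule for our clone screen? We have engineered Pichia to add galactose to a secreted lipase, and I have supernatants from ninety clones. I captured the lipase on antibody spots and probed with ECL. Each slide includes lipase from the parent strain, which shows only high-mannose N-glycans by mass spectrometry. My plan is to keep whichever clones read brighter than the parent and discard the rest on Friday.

Keep them all for now. Yeast protein bearing only high-mannose N-glycans can bind ECL, sometimes more strongly than galactosylated protein, so a parent-based cutoff could discard your successes. GSL-1 and EEL can bind it too. Reports are mixed, so check the parent against buffer.

Compare β1-4-galactosidase-treated and mock-treated lipase from each clone at equal capture. Set the cutoff at the digested wells' mean plus three standard deviations, and require positives to exceed it and lose signal on digestion. If digested wells stay bright, choose clones by mass spectrometry instead.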